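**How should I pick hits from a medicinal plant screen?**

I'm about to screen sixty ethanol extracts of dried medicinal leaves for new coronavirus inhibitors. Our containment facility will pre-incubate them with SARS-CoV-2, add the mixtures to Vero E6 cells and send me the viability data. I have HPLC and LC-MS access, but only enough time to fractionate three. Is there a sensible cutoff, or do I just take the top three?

**Best answer**

Find out first how much of the protection pheophorbide A would give. This chlorophyll breakdown product is common in extracts like yours and can protect at tens of ng/mL. A few tenths of a percent by mass can explain a whole hit at roughly 15–50 µg/mL, so your top three might all lead to one known pigment. Rejecting everything that contains it could lose good leads, too.

Not every lab gets the same result, so measure it in your best extracts and have the facility test pure compound across those levels. It is a photosensitizer, so ask for identical lighting for standards and extracts, plus one strictly light-protected plate. If it does nothing under normal handling, take your top three. If it protects, standardize lighting if shielding reduces the effect, otherwise keep your handling, and continue:

1. Quantify it in each extract by HPLC at 650 nm. Inject at 10 mg/mL, with standards from about 0.06 to 15 µg/mL.
2. Get a pure-compound curve from three independent runs, going from negligible to complete protection.
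3. Run five extract doses between about 2 and 100 µg/mL. Protection is (sample − virus control) / (cell control − virus control). Use virus-free extract wells to exclude toxic doses and spot inflated signals.
4. Multiply each dose by the pigment's mass fraction and look up the expected protection. Dilute if that is close to 100%, since saturation conceals other actives.
5. Shortlist extracts that top 80% and significantly beat expectation after correction for multiple comparisons. For those with negligible pigment, compare with zero, allowing roughly ten percentage points of noise.
6. Redo the comparison after partitioning and fractionation, because the pigment collects in certain fractions. Search by LC-MS for features enriched where protection is in excess relative to neighboring fractions.

Give your three slots to strong protectors that beat their prediction again in a fresh run.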